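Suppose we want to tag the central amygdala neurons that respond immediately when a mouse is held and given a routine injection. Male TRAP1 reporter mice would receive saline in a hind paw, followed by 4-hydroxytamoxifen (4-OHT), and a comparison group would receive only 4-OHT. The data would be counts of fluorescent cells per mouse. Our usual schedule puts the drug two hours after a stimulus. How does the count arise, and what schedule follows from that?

Keep the 4-OHT at two hours, as the origin of the counts shows.

A neuron is permanently tagged when activity has driven CreER expression and 4-OHT is present to let it act. As simple bookkeeping, write the expected count at delay t as

N(t) = B + I(t) + F(t),

where B is labeling with 4-OHT alone, I is the addition from a paw injection, and F is any further addition from formalin.

In male TRAP1 mice, I is appreciable at two hours and near zero at five, while formalin labeling remains high. Someone seeking formalin-activated neurons should therefore wait five hours, because early dosing risks mixing I permanently into their tagged population.

Here there is no formalin, so F is zero, and the acute response to the injection is the very thing being sought. The equation reduces to I(t) = N(t) − B. Waiting five hours would discard most of the signal.

Dose at two hours, then estimate I as the mean count in saline-injected mice minus the mean in mice given only 4-OHT, with each animal as one replicate.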